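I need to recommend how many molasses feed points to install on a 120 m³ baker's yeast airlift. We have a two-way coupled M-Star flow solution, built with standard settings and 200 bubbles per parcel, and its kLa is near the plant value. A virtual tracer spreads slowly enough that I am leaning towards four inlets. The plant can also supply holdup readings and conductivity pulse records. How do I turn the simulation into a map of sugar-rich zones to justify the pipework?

Verify the circulation first, because that slow tracer could be selling you unnecessary inlets. Parcel force is N^n times single-bubble force, and M-Star's third-law coupling exponent n has defaulted to 0.5. Your 200 bubbles would push like 14. Even parcels of 50 roughly halve the flow while leaving kLa believable.

1. Check n and try 1. This recovers individual-bubble velocities in pilot vessels, but at your size it may concentrate too much force in single cells. Watch for surface instability and gas fractions over one.

2. If it fails, try 0.9. The transmitted force fraction is N^(n−1), still only about 60% here.

3. With n below 1, run several parcel sizes and fit mean velocity to U = U₁N^β. U₁ estimates individual tracking, though only roughly at this scale.

4. Validate N and n together against plant holdup and the circulation time from the conductivity records. A reduced exponent may mimic real swarm effects, but the evidence is thin, so let those measurements decide.

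5. Then add feeding and sugar uptake, and compare inlet layouts. Treat local detail cautiously, since matching overall mixing does not validate it.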